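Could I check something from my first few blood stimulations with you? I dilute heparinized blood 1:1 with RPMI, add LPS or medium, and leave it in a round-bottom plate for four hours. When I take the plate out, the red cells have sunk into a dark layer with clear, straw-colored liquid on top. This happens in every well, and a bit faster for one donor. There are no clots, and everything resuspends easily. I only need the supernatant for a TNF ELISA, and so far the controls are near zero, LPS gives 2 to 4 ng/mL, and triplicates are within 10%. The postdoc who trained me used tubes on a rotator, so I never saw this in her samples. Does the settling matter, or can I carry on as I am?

You can carry on as you are. Red cells normally settle in undisturbed anticoagulated blood, and static plates are a standard way to run this assay. The postdoc's rotator simply kept her cells suspended. Sedimentation also varies between people, with hematocrit and plasma proteins such as fibrinogen, so one donor settling faster is no surprise.

Your results show that the assay is working well. Controls near zero, 2 to 4 ng/mL TNF with LPS, and triplicates within 10% are just what you want at four hours. The clear, straw-colored liquid also means there is no appreciable hemolysis.

Mix the blood gently just before and during dispensing, because it settles in the tube or reservoir too, and that can give wells different cell numbers. Mix once when you add the LPS, then leave the plate alone.

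At harvest, spin the plate at about 400 to 500 g for five minutes, even though it looks separated. Take the same volume from each well, staying clear of the white cells that lie on top of the red layer, and freeze it at −80°C in aliquots if the ELISA is on another day. Keep to the plate format throughout the study, since absolute values may differ from those in rotated tubes.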